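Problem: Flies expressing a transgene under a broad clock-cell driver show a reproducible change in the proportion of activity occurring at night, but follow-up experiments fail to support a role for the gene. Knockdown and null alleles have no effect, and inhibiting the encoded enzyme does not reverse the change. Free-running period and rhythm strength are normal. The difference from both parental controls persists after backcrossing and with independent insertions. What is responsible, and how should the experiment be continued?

The likeliest cause is a nonspecific effect of expressing a protein in clock cells. With tim-Gal4, even β-galactosidase or luciferase can redistribute activity between day and night while leaving period and rhythm strength intact. Neither parent makes a Gal4-driven protein, and backcrossing, new insertions and inhibitors all leave that burden in place. The mechanism is unsettled, and other drivers need checking individually.

The main alternative is unequal mini-white dosage. In a white mutant background, flies carrying both transgenes have two copies and each parental control has one, which can affect eye pigmentation, light sensitivity and amine levels. A tag or binding to a partner is also possible.

To distinguish them, compare eye colors, then cross the driver to an empty UAS vector, UAS-lacZ, UAS-luciferase and the transgene, all at one landing site, keeping every parental control. Repeat the original comparison with wild-type white in every genotype, most easily by testing sons of w+ mothers. Use about 32 flies per group, recording in LD and then constant darkness, and examine absolute day and night counts alongside (day − night)/(day + night) for each fly.

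A shift shared with the unrelated proteins but not the empty vector suggests expression load. Report no evidence of a specific effect, and keep these controls if you try a weaker or narrower driver. One that appears with the empty vector and vanishes in w+ implicates the marker. If the transgene differs from both unrelated proteins and its parents, test a catalytically dead version and adult-only expression. Unless the effect survives these matched controls, stop attributing it to the gene.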